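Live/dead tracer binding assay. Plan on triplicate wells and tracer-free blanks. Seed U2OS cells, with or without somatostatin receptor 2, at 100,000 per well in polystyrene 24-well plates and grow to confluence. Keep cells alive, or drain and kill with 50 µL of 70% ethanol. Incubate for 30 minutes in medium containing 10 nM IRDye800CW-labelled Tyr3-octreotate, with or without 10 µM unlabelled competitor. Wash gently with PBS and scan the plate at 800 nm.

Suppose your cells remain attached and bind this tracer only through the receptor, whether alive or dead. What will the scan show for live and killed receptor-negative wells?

With no receptor and no other route of cellular binding, any signal must come from background or tracer left elsewhere in the well. I'll check whether the blanks account for those.

Killing could change the cells' own fluorescence, so a live blank might not exactly match a killed well. At 800 nm, however, cellular autofluorescence is very weak either way, and tracer-free blanks given the same treatment cancel what little there is.

Those blanks can't cancel tracer adsorbed to polystyrene or left after washing. Could ethanol shrink the cells and expose more plastic? It could slightly, but the monolayer is confluent and stays attached, the surface is already coated with protein from culture, and this sulfonated dye conjugate is present at only 10 nM. I would expect a small residue, well short of making killed wells bright.

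I also know that cyanine dyes such as IRDye800CW can bind proteins inside cells with broken membranes. That could be substantial in a real experiment, but it is receptor-independent cellular binding, which the supposition excludes.

I therefore expect both live and killed receptor-negative wells to be essentially dark, at or just above their tracer-free blanks, with no meaningful change on adding competitor. If killed wells instead showed a strong signal over the cells that competitor didn't reduce, I would read it as evidence against receptor-only binding, most likely through the dye.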